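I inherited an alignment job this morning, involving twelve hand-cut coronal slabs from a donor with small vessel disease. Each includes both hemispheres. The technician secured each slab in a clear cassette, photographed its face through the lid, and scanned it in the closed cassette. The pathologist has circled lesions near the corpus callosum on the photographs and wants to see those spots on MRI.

These image pairs come from tissue that was cut first and then held still for both camera and scanner. What could have moved between the two?

Had the MRI preceded dissection, I would worry about the fissure gaping and the hemispheres sliding past one another. One cut could then lie at two MRI depths, and I would fit each hemisphere under its own mask and blend the mappings. But any such movement happened before these cassettes closed, so both images already contain it. One bilateral fit per slab will do.

I will convert each photograph to grayscale at MRI resolution and match neighborhood descriptors, since the contrasts differ. I will start with a rigid pose at the slab's visible surface, then fit an affine transformation. If the face is slightly bowed, I will add a sparse in-plane warp and finish by adjusting depth and in-plane displacements together.

Before transferring the circles, I will inspect gray-white contours on both sides and at the midline, and measure error at vessels I marked independently.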